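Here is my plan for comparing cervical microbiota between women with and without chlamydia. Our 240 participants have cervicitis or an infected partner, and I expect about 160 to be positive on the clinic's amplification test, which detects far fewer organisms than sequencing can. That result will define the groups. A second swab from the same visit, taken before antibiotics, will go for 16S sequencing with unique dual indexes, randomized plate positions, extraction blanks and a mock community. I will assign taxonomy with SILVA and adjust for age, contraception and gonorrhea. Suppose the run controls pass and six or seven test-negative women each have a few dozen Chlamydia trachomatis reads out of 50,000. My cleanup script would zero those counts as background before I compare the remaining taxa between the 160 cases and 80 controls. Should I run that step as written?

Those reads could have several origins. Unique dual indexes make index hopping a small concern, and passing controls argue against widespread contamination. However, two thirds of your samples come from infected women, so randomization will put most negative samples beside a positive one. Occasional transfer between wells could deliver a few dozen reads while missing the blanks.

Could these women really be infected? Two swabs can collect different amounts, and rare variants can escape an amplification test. A low detection limit only describes what reaches the tube, so how many misses should you expect in this cohort? If the clinic catches 95% of infections, 160 positives imply about 168 infected women, leaving eight among your 80 negatives. At 98% there would be about three, and at 90% about eighteen. Your six or seven sit comfortably in that range. Sequencing would not reveal every miss, and the arithmetic cannot diagnose any one woman, but missed infection could account for much or all of the disagreement.

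Zeroing the counts would erase your only sign that some controls have the infection you are studying, so do not run the step as written. Keep the reads and test those women by replicate C. trachomatis qPCR on separately extracted cervical specimens, which would not share any transfer between wells on the original plates. Include blanks and some women negative by both methods, since similar positivity there would undermine the confirmation.

Move confirmed women into the infected group before comparing the remaining taxa, and keep the clinic's original labels for a sensitivity analysis.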